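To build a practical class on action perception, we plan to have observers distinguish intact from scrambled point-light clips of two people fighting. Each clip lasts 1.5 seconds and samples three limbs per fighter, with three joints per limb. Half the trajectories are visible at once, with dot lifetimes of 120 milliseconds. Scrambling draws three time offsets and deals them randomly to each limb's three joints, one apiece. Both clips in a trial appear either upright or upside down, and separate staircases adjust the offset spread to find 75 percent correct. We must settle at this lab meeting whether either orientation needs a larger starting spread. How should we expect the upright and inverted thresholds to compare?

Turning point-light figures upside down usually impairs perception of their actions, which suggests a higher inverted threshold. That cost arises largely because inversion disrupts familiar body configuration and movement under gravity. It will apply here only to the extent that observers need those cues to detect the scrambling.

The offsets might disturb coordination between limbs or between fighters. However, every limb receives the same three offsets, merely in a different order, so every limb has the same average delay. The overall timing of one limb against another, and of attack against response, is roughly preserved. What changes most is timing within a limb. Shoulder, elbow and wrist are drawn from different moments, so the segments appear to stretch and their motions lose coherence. The question is therefore whether seeing a limb as coherent benefits from a familiar orientation. Inversion leaves the distances between dots untouched, but that is true of every inverted display, including those that become much harder to read. With joints appearing for only 120 milliseconds, observers might lean on their knowledge of upright bodies, or they might manage with local motion alone.

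Nothing in the stimulus description decides this, and we have only a small amount of experimental work to say which way it goes. Upright observers tend to detect desynchronization within limbs at about half the spread they need upside down. Near equality belongs instead to schemes that give a whole limb a single offset. Dealing the offsets one per joint therefore preserves the ordinary inversion cost.

Run the class as designed, expecting an inverted threshold about twice the upright one, and enlarge the inverted starting spread in proportion. The direction is fairly secure, while the factor of two is approximate, so leave enough recording at both ends for the inverted staircase to climb further.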